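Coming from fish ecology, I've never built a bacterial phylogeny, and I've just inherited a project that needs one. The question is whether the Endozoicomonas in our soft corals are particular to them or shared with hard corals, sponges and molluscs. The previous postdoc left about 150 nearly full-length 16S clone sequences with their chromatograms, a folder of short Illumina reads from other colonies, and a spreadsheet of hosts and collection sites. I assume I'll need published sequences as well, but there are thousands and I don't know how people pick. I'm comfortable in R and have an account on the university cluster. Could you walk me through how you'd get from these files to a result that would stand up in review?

I'd build trees from the clones and published long sequences, then place the Illumina reads, which are too short to resolve a tree themselves. Sort everything by 16S copy type first. Endozoicomonas can carry divergent copies, so one symbiont may appear as several well supported lineages, creating or hiding host specificity.

Start by trimming vector, primers and poor ends, assembling each clone's reads (sangeranalyseR works well) and checking conflicts against the chromatograms. Screen for chimeras with VSEARCH, confirm identities against SILVA, and match every clone to its colony in the spreadsheet.

For references, take all Endozoicomonas type strains, each clone's ten closest BLAST hits, and SILVA's Endozoicomonas sequences over 1,400 bases with a host recorded in GenBank or the paper. Align these and your clones with every 16S copy from complete Endozoicomonas genomes. Unless each genome's copies cluster together, type every sequence by the recurring blocks that differ within strains, as there's no established identity cutoff. Set ambiguous sequences aside, keep the best represented type and count losses per host, analysing other common types separately.

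Thin the references at 99% identity within each host species and location, so you don't erase the sharing you're looking for. Aim for a few hundred, covering all four host groups, plus a few Hahella and Zooshikella as outgroups. Record your rules and accessions, because reviewers will ask.

Realign with MAFFT, inspect in AliView and trim ragged ends. Run IQ-TREE on the cluster with automatic model selection and 1,000 replicates each of ultrafast bootstrap and SH-aLRT, looking for 95 and 80 respectively. Methods can disagree widely here, so also run parsimony (phangorn) and MrBayes, checking convergence, and interpret only clades all three recover.

Process the Illumina reads in DADA2, after confirming the region and removing primers. Add the Endozoicomonas variants to the alignment, excluding other copy types and flagging any you can't type, and place them with EPA-ng. Plot hosts and sites with ggtree.

Supported clades containing only soft coral sequences from several sites suggest specificity, while near-identical sequences in other hosts suggest sharing. Test this by shuffling host labels on the tree, within regions where possible, counting each lineage once per colony because clones from one animal aren't independent.

Deposit the sequences and word the conclusion as "so far found only in soft corals" where that applies. Identical 16S can hide different strains, so claims at that level need genomes. If you can collect anything more, sample other hosts on your own reefs, as that best separates host from geography.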